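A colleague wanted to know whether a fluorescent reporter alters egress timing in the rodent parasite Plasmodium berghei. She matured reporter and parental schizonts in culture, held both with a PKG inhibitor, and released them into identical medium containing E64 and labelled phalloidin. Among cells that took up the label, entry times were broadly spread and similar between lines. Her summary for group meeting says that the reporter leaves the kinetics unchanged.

This conclusion needs a repeat without E64. In P. falciparum, that inhibitor can roughly double the time to vacuole rupture and poration, and may conceal differences between lines. Identical treatment is no safeguard, since a difference could depend on the proteases being inhibited. She should time both lines from washout in E64-free medium, choose her filming window from those cells, and keep E64 in a separate arm. The evidence is mixed and comes from another species, so she should check whether the reporter-minus-parent difference changes between arms across independent experiments.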